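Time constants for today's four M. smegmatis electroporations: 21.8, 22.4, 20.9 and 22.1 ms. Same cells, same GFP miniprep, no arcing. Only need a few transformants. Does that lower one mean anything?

No, 20.9 ms is fine. It is only about 5% below the other three, which is ordinary scatter from small differences in volume, temperature or the cuvette itself. Assuming the usual 25 µF and 1000 Ω, the theoretical ceiling is 25 ms, so all four indicate well-washed cells and little salt in the DNA. A salt problem would show up as a much shorter pulse or an arc.

Treat all four the same. Recover them for about three hours at 37 °C, plate on your selective medium and look for colonies in three to five days. With a replicating plasmid you should have far more than you need, so plate 100 µl neat and a tenfold dilution to get single colonies. If it is an integrating vector, spin down and plate the remainder too.

When colonies appear, check for GFP against untransformed cells, since M. smegmatis has some fluorescence of its own, and restreak two or three from whichever plate is easiest to pick.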